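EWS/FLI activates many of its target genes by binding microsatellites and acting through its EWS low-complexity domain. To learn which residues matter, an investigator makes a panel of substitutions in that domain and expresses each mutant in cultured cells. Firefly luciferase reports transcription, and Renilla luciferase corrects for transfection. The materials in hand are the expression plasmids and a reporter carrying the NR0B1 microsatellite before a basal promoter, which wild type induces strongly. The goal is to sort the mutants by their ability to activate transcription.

Screen every mutant on two reporters from the outset: the isolated repeat, and about 1.6 kb of native NR0B1 promoter, including the same repeat allele and the transcription start site, in a promoterless vector. A mutant can look nearly dead on the first yet match wild type on the second. Because wild type activates both, good controls give no warning.

Include wild type, empty vector and an EWS-domain deletion, with comparable protein levels. For each reporter separately, calculate F as firefly/Renilla divided by the empty-vector ratio. Relative activity is (F_mutant − 1)/(F_wild-type − 1). Replicate variation in the deletion control defines the inactive range.

Mutants working on both reporters are active, those working on one are context-dependent, and those failing both are inactive in these assays. Credit the microsatellite only if deleting it reduces induction.

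The native promoter can overstate function, so check each class by depleting endogenous EWS/FLI, rescuing with mutants and comparing many targets against wild-type rescue. Test transformation separately. Evidence for the reporter discrepancy is narrow, and its frequency is unknown.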